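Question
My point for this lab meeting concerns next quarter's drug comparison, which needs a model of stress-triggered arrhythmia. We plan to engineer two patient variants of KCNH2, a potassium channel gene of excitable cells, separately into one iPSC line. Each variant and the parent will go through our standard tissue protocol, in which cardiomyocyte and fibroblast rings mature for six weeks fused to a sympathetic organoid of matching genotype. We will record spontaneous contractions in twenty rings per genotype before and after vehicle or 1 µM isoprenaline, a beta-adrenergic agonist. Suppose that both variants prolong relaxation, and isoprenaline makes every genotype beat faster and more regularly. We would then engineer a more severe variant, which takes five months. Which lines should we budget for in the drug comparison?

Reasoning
Let's follow the variant into the tissue. It goes into the iPSC line, so it ends up in both the cardiomyocytes and the sympathetic organoid. In the muscle, reduced potassium current should delay repolarisation, which fits the prolonged relaxation. In the neurons, I know from general physiology that this channel family can restrain repetitive firing. After six weeks, then, each variant ring may have vulnerable muscle attached to nerves that release too much noradrenaline when provoked.

Now we add isoprenaline. It reaches the muscle's beta receptors directly and fairly evenly, without needing a neuron to fire. We lose the abrupt, patchy release from nerve endings, along with alpha receptor stimulation and cotransmitters. Meanwhile, faster beating shortens repolarisation and removes the pauses that favour early afterdepolarisations. A faster, steadier rhythm is therefore plausible even in tissue that would become arrhythmic during a sympathetic burst. We have built the nerves into the model and then bypassed them.

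Could the dose simply be too low? That seems unlikely, since 1 µM is substantial and every genotype responded. Could contraction recordings be missing the arrhythmia? They could miss small electrical events, but should show extra beats or irregular runs. Could the variants be too mild, or the muscle too immature? Both remain possible, but the variants already have a phenotype, and a more severe one would face the same maturation and the same incomplete challenge five months later.

So I would first stimulate the organoids in the existing lines with brief, local electrical bursts, counting irregular beats during stimulation and as the rate falls afterwards. A rate response that disappears with propranolol would show that the nerves are driving the ring, since fusion alone does not establish that and current could spread to the muscle.

I am fairly confident that the isoprenaline result cannot disqualify these lines, though much less sure that nerve stimulation will produce arrhythmia. Budget for the parent and both existing variants, make the drug comparison conditional on that challenge working, and hold off engineering the severe variant.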